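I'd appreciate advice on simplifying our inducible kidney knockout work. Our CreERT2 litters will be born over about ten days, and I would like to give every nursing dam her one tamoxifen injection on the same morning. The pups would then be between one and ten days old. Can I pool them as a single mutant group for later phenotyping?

That could mix substantial knockouts with nearly normal mice. Across those ages, measured Pkd1 deletion in kidney declines from some 20–30% to about 1% at an unchanged dose. For any induction day you want to keep, assay your own locus in kidney, allowing for 1% or less in pups dosed after a week old. Back up every age with a calibrated assay of the recombined junction, because leftover excised circles make inside/outside ratios underestimate deletion. For this cohort, stagger the injections so that each litter is induced on day 1 or 2.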